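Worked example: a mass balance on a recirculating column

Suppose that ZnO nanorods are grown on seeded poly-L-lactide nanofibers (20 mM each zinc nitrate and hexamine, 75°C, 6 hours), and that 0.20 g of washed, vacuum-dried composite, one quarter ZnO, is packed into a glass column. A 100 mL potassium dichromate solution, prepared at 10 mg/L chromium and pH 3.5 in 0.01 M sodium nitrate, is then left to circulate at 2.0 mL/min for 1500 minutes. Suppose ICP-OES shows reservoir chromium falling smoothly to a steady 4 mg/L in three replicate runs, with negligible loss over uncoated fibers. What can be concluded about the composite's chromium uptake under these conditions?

In acidic water, ZnO surfaces become protonated and bind chromium(VI) anions, initially mostly HCrO₄⁻. Because the loop is closed, chromium lost from the reservoir must be held in the column, and the uncoated control shows that the polymer and apparatus retain almost none. The run circulates 3000 mL, or 30 reservoir volumes, and the plateau indicates that uptake has effectively finished.

ZnO also dissolves in acid, so we should check whether much adsorbent could be lost. The column holds 50 mg of ZnO, about 0.61 mmol. At pH 3.5, 100 mL contains about 0.032 mmol of free protons. Dissolution consumes two protons per ZnO, so this removes at most 0.016 mmol, or 1.3 mg. Including the protons available from HCrO₄⁻ raises the estimate to roughly 2 mg, about 4% of the coating. No fresh acid enters, so the pH rises toward neutral and dissolution limits itself. That loss is too small to change the conclusion.

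The chromium removed is (10 − 4) mg/L × 0.100 L = 0.60 mg, which is 60% of the amount supplied. Dividing by 0.20 g gives 3.0 mg per gram of composite, equivalent to 12 mg per gram of ZnO loaded.

The composite therefore reproducibly takes up about 3.0 mg of chromium per gram, attributable to its ZnO coating, at a final concentration of 4 mg/L and a starting pH of 3.5.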